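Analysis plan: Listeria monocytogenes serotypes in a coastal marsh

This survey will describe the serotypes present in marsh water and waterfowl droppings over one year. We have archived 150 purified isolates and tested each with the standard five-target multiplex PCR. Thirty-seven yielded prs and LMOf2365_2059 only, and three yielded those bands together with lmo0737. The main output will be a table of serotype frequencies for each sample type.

Tabulating directly from the bands could overstate 1/2b and understate both 4b and 1/2a. The two-band pattern is shared by ST782, a 4b clone without LMOf2365_1900, and by 1/2a strains in which lmo0737 was lost and LMOf2365_2059 acquired. Because these are real genetic differences, neither repeat nor in silico PCR will count as confirmation.

We will store profiles separately from serotypes and sequence the 37 provisional isolates, together with the three dual-profile isolates, which are probably 1/2a. Serotypes will be inferred from core-genome multilocus sequence typing against serotyped references. We will record both lineage and clone, because 1/2a lies in lineage II while ST782 and true 1/2b share lineage I. Ambiguous isolates will undergo full O and H serology. Either result will override the bands, and apparent marker losses will be checked against flanking genes for assembly gaps.

Unresolved two-band isolates will appear as "PCR profile IIb, serotype unconfirmed." Since natural frequencies of these exceptions are unknown, we will report our own rate, dividing reassigned IIb isolates by IIb isolates independently checked.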